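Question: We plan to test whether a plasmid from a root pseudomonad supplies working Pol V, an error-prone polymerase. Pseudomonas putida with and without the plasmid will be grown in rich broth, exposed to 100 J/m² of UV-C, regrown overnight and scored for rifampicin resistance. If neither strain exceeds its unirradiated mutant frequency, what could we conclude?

Model answer: The test uses one intense stimulus with no milder comparison. Output often peaks partway up a range, because stronger forcing brings its own losses. Light-reactive peptide fibres, for example, can polymerise less when driven to assemble more strongly, probably through unsuitable packing.

Here the loss is probably the death of would-be mutants, concealed by regrowth. A functional plasmid could be dismissed as inactive.

The result would therefore be inconclusive. Pseudomonads almost unresponsive at 100 J/m² can show 5- to 60-fold induction at 5 J/m², and even multiple Pol V operons need not make them UV-tolerant. Test both strains at 0, 2, 5, 10 and 20 J/m², recording survival immediately. Look for greater induction with the plasmid than without, since modest induction can occur without Pol V.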